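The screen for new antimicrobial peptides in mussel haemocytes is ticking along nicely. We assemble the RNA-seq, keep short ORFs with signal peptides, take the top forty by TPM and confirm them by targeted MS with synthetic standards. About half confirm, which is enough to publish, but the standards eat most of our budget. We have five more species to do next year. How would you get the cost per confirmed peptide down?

I'd buy standards only after seeing the peptide in the extract. Run untargeted LC-MS/MS on pooled haemocytes from each species and search against your translated ORFs plus contaminants at 1% FDR. Then choose candidates by spectral evidence, since TPM is only a rough guide to peptide abundance. If confirmation rises from 50% to 90%, your standards cost per hit nearly halves, before paying for the extra runs.

Mussel antimicrobial peptides are often cysteine-rich and heavily processed, so reduce and alkylate an acid extract, run it both intact and digested, and allow for amidation and nonspecific cleavage. This also helps you avoid ordering the wrong mature form.

Then make each standard cheaper. Crude, unlabelled, small-scale peptides are usually enough to match retention time and fragmentation. For long peptides, order one or two unique tryptic fragments and alkylate them like the samples, bearing in mind that these won't establish the mature ends. Pool orders across species for plate pricing, reuse standards for shared sequences, and save purified material for quantification or activity assays.

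If discovery runs lack sensitivity, screen by PRM using predicted spectra and retention times before ordering. Try either approach first on this year's species, where your confirmed peptides will show how many hits you'd lose and what you'd really save.

Also try shortlisting by mean read depth over the ORF alone, checking that reads cover the mature peptide. Reads piled in a long 3′ UTR can lift a barely made peptide into your top forty by TPM. This may or may not matter in mussels, so see whether re-ranking demotes this year's failures and keeps your hits.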